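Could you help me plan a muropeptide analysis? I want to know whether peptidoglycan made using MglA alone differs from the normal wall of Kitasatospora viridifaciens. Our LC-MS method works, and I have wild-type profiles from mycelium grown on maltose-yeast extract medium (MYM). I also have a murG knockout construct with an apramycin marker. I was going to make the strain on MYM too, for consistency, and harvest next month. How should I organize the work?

Use MYM for the samples, but make the strain on high-sucrose L-phase medium (LPMA). Even with MglA present, MYM selection may give you no deletion, although an established mutant grows normally on it.

Prepare LPMA with 20% sucrose, 0.5% each of glucose, yeast extract and peptone, 0.01% magnesium sulfate heptahydrate and 0.75% agar. After autoclaving, add 25 mM magnesium chloride and 5% horse serum. Select with apramycin at 30°C, allowing one to two weeks. Keep every restreak on LPMA until you have resistant colonies lacking the backbone, since that crossover removes the gene.

Next, use sensitive PCR to rule out surviving murG copies among the multiple chromosomes. Any remaining MurG would undermine your claim that the wall depends on MglA alone.

Move confirmed mutants promptly to MYM, because extended osmotic stress can select variants that live without walls. Check for hyphae, then harvest mutants and parent grown side by side.

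Support for this route is qualitative, and suppressor mutations have not been excluded. Profile several independent mutants before attributing a difference to MglA.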